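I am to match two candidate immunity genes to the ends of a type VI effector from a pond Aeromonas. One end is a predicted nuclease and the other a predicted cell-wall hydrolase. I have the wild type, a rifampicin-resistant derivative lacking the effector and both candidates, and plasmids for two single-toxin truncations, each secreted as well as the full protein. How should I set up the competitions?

The usual fear with truncations is that they won't leave the cell, but both of these are secreted normally.

What I have less reason to trust is the convenient prey, whose only qualification is that its known protection has been removed. That doesn't establish that it can be harmed. And since a protective gene shows itself only by preventing harm, an insensitive target conceals the damaging activity and its antidote together.

Here the target would be my deletion strain. Aeromonas without its immunity genes can survive a cell-wall domain that intoxicates E. coli, though nobody knows why or how often. If mine does, the nuclease would kill, one gene would give complete protection, and I would write off the other pair. Secretion blots and catalytic mutants would all agree with me.

So I need a second prey species, because a working, delivered domain can spare kin. I'll check E. coli by expressing each domain in it, sending the hydrolase to the periplasm. Since foreign prey also lack immunity to the attacker's other effectors, I'll identify those by comparing wild-type and secretion-deficient secretomes, and delete them along with mine. The stripped attacker must still secrete Hcp yet kill no more than a secretion-deficient mutant.

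It will then carry empty vector, full effector or either truncation against both species, each bearing neither candidate, one, the other or both. I'll start at four attackers per prey for four hours on agar, and assign a pair wherever just one candidate protects against a truncation, even if that happens only in E. coli.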